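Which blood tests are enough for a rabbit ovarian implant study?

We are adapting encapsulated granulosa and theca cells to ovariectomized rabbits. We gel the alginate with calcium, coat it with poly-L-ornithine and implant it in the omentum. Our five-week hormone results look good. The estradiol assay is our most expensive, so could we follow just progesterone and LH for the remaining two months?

Keep the estradiol assay, and run it weekly to day 90, especially over the last month. In rats, this kind of implant can lose part of its estradiol output starting somewhere around days 40 to 60, with no warning from progesterone, LH or FSH. Even retrieval can mislead you, because the capsules may be whole, mostly alive and nearly free of fibrosis.

You will have to see whether rabbits do the same. Even rat results vary among labs, nobody knows why, and uncoated calcium beads injected subcutaneously can hold up for twelve weeks.

To size any loss, calculate R = (T90 − C90)/(T30 − C30), using mean estradiol in treated (T) and empty-capsule (C) animals on those days. Steady output gives roughly one. Keep ovary-intact rabbits as your normal reference.

If estradiol is the only thing moving, look at the gel before blaming luteinization. Use von Kossa on early and late explants, and compare strontium with calcium in otherwise identical capsules. Strontium may stop both the calcification and the fall, but the evidence is slim. If both versions fade or progesterone climbs, look into cell loss, oxygen supply and luteinization.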